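An ingredient can seem unimportant simply because the experiment already contains it. Immunologists encounter this when they feed one of the body's own proteins to dendritic cells, which display protein fragments to T cells. The response may hardly rise, even with a receptor that truly recognises the protein, probably because unfed cells already display pieces of their own copy. In any field, "none added" can differ greatly from "none present".

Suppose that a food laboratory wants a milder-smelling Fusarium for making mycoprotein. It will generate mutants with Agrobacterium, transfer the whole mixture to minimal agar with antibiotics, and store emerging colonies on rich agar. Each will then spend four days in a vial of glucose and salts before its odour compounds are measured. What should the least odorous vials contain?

The first plate has no added vitamins or amino acids, but it carries bacteria and untransformed fungal threads that make both. Like the dendritic cells, these may provide what the experimenter withheld, although such feeding remains unproven. A dependent mutant would look healthy until placed alone in a vial, where it would make little odour because it made little fungus. Some apparent winners could thus be useless for production.

Selection on minimal medium can let through strains that cannot live on it alone, and ranking by low output concentrates them. Before excluding a nutritional defect, regrow each winner from one spore on rich agar and verify that bacteria are gone. Place equal numbers of washed spores separately on rich, antibiotic-free minimal and screening media, and compare with the parent after a week. Weigh the growth in the vials too, and test whether amino acids, vitamins or nucleobases bring back both growth and smell.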